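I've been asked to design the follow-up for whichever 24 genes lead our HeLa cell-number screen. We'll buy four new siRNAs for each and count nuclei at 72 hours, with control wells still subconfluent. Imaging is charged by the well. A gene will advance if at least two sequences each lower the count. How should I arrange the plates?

Crowding could hide growth differences, but the controls won't have reached confluence.

Several reagents per target and a price on every well make me think of mixing. When the readings would only be averaged, duplicate pools can rank genes as reproducibly as singles, leaving wells for more sequences. Mixing probably mutes each reagent's quirks. Findings vary between labs, so I'd test that before relying on it in a ranking screen.

That saving depends on nobody needing the individual results, though, and our rule counts how many sequences work. A pool that lowers cell number could contain four effective siRNAs or one toxic one, and I couldn't tell which. This is hit validation, where separate wells are the right tool.

I'll plate each siRNA alone at 20 nM in two independent replicates, making 192 wells plus controls, and score each against the non-targeting wells.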